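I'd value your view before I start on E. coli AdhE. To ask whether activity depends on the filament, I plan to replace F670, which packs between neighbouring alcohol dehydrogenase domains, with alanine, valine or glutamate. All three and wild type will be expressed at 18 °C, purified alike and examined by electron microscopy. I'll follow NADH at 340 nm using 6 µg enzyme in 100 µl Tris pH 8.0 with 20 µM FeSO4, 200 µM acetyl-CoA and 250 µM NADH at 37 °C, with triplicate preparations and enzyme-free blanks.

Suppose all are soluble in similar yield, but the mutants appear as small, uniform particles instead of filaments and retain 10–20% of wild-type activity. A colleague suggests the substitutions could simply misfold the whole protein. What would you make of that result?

Your colleague's suggestion is reasonable, since replacing a buried phenylalanine can destabilise a protein. To explain your result, though, misfolding would have to disable some 80–90% of the molecules, or severely impair all of them, while leaving yield and solubility unchanged. A globally misfolded protein of about 96 kDa usually ends up degraded, insoluble or in irregular aggregates. Small, uniform particles in normal yield are what you would expect from folded subunits that have lost an assembly contact. F670 also packs between subunits, so changing it should cost more in association than in folding. Getting the same outcome with alanine, valine and glutamate fits the loss of that contact well. Circular dichroism or a thermal melt would add reassurance, but I consider global misfolding unlikely.

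A narrower concern is that the contact joining the alcohol dehydrogenase domains may also support their active sites locally. Your acetyl-CoA assay reports NADH consumed by both the aldehyde and alcohol dehydrogenase steps, so it cannot separate that effect from poorer transfer of acetaldehyde between sites. Even so, merely losing the second step would remove at most about half the NADH consumption if the first were unaffected. An 80–90% fall in initial rate suggests that acetyl-CoA reduction suffers too. This bears on how assembly helps, and assaying acetaldehyde reduction separately would help locate the defect.

I would read the result as good evidence that F670 is needed for filament assembly, and that assembly through this interface is needed for full activity in the direction you measured. The small particles are probably folded, retain some activity and are about five to ten times less effective. I would stop short of claiming that the filament is absolutely required, or that its length matters independently of the contacts that build it.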